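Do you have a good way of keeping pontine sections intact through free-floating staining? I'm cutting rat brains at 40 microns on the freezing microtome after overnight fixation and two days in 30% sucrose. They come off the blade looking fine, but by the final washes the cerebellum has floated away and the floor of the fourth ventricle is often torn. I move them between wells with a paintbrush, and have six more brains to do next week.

I'd embed the remaining brains in gelatin. At many pontine levels little or nothing joins the cerebellum to the brainstem, so it needs holding in place.

Peel off the meninges, soak each block in 10 to 12% gelatin at 37°C for an hour or two, making sure the ventricle fills, and chill until set. Trim to a 2 mm margin, fix overnight in 4% paraformaldehyde, and sink in 30% sucrose again before cutting.

The brush is probably tearing the floor, so move sections in mesh inserts, or leave them in one well and pipette solutions off, with gentle rocking. Try one brain first to check background staining.

If you need heat retrieval, stain unembedded sections on charged slides instead, cutting at 20 microns and drying them overnight first.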